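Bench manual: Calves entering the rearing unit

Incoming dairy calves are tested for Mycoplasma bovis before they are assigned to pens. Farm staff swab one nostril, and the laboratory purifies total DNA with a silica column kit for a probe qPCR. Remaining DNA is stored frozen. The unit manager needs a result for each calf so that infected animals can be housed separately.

1. Measure total DNA. Roughly 200 ng per 20 µl reaction is an unvalidated warning sign of inhibition, which can survive column purification.
2. Mix 5 µl of each extract with 45 µl of water, and amplify this beside the original. Undiluted template holds more target but may fail completely, so the weaker template can reveal several times more infected animals.
3. Score specific amplification in either reaction as positive, because each can catch what the other misses.
4. Calculate ΔCq = diluted Cq − undiluted Cq. Tenfold dilution should cost about 3.3 cycles, and a clearly smaller cost means the original was inhibited.
5. Tally calves detected by only one template, as these decide which to use routinely. Keep undiluted DNA if none are rescued and ΔCq is near 3.3.
6. Seek nasopharyngeal samples before treating calves as uninfected. In sheep, these are cleaner and richer in target, while nostril swabs can miss most carriers despite dilution.

This advice rests on sparse sheep data from a dye assay, so let step 5 establish the benefit in cattle.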